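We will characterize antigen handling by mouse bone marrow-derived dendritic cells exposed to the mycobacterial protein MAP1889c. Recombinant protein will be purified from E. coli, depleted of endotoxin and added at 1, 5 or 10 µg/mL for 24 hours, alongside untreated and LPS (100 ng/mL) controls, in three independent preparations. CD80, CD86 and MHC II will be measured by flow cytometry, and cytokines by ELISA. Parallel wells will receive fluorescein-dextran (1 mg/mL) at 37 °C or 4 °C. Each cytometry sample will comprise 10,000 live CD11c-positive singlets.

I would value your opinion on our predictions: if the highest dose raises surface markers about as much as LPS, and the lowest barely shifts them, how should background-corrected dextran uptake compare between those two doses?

Background-corrected dextran uptake should be lower at 10 µg/mL than at 1 µg/mL. Expect the highest dose to approach the LPS control and the lowest to remain near untreated cells, with 5 µg/mL probably in between.

Immature dendritic cells take up dextran readily through mannose receptor-mediated endocytosis and macropinocytosis. As they mature, they reduce antigen capture while raising MHC II, CD80 and CD86 for presentation. Stimulation can briefly increase uptake in the first hour or so, but by 24 hours the reduction should dominate. Similar marker levels do not guarantee identical uptake, so the direction is more predictable than the exact size.

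Cell death at the highest dose could also lower uptake if dead cells were included in the measurement. Here, each sample consists of 10,000 live CD11c-positive singlets, so dead cells neither dilute the dextran signal nor contribute their nonspecific antibody staining. Toxicity would have to disable much of the surviving population while also producing an LPS-like rise in all three markers, and nothing described suggests that. Ordinary maturation predicts both changes.

For each condition, subtract the median fluorescence at 4 °C from that at 37 °C to remove surface binding and autofluorescence, then express the difference relative to untreated cells from the same preparation. Across the three preparations, uptake should fall as the maturation markers rise.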